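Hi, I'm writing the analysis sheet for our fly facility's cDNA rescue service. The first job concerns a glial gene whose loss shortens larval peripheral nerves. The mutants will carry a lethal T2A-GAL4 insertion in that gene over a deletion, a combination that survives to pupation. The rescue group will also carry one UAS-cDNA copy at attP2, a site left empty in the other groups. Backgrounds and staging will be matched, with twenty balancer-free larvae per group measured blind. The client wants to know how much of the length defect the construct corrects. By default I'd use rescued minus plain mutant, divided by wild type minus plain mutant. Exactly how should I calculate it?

We want the numerator to contain only what the construct adds, so let's check what separates the two mutant groups. Both carry the T2A-GAL4 insertion over the deletion, so any effect of GAL4, the truncated protein or neighbouring deleted genes is present in both. Backgrounds are matched, and the remaining difference is the construct at attP2. Leaky or excessive expression could contribute to its effect, but that still counts towards what the client asked, which is how much this construct corrects.

Next we ask which larvae reach the microscope. If mutants died early, we would measure only the mildest survivors, but this combination lives to pupation. Excluding balancers removes animals with a working copy of the gene, matched staging deals with developmental delay, and blinding guards against biased measurement. The plain mutant is therefore a suitable baseline.

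Now we turn lengths into numbers. Nerves from one animal are not independent, so each larva contributes one value, from the same identified nerve or the average of the same set. We call the means of the twenty values R for rescued, M for plain mutant and W for wild type. Taking the ratio of differences between these means avoids any arbitrary pairing of larvae. Because M appears above and below the line, we get the uncertainty by resampling larvae with replacement within each group, say 10,000 times, using the same resampled M in both places. The 2.5th and 97.5th percentiles give our interval. The ratio would become unstable only if W − M were barely distinguishable from zero, leaving no clear defect to correct.

Nothing in this design poses an appreciable risk of distorting your default, so we keep it: percentage corrected = 100 × (R − M)/(W − M). We report that with its 95% interval and the three means, leaving values below zero or above 100 as they fall.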